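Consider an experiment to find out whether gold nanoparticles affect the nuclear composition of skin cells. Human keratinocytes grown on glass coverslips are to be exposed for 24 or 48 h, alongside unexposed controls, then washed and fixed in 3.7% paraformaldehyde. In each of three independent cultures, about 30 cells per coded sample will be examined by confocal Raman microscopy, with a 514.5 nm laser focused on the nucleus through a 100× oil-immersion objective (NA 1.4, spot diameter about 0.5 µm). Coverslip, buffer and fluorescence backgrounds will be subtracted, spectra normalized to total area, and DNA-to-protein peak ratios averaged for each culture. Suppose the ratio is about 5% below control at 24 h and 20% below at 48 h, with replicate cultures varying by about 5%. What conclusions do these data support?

Your comparison rests on three cultures per condition. With about 5% variation between them, the standard error of a difference is roughly 4%. The 24 h decrease is therefore about one standard error, while the 48 h decrease is about five. Area normalization cannot create either, because it cancels in a ratio of peaks from the same spectrum.

One alternative is that membranes above and below the nucleus add lipid signal to the protein bands near 1450 and 1660 cm⁻¹. To lower the ratio by 20%, that signal would have to raise the apparent protein intensity by 25%, specifically in exposed cells. Your confocal depth should be roughly a micrometre, within a nucleus a few micrometres thick, so surrounding membranes should contribute little, and much of that is shared with controls. This is unlikely to explain the result. You can check it in the same spectra using phenylalanine at 1003 cm⁻¹ as the protein reference.

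Gold also absorbs near 514.5 nm and could cause local heating or enhanced signals. However, internalized particles generally remain in cytoplasmic vesicles, outside your focus, and enhancement by gold is weak at this wavelength. Occasional odd spectra are more plausible than a reproducible 20% shift.

Your data support a change in nuclear composition after 48 h of exposure, with less DNA signal relative to protein in the sampled volume. The 5% decrease at 24 h is indistinguishable from culture variation, so it establishes neither an early effect nor its absence. The ratio alone cannot distinguish less DNA from more protein, looser chromatin or a shift in cell state, so report it as a reduced nuclear DNA-to-protein ratio at 48 h, without inferring DNA damage or entry of particles into the nucleus.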